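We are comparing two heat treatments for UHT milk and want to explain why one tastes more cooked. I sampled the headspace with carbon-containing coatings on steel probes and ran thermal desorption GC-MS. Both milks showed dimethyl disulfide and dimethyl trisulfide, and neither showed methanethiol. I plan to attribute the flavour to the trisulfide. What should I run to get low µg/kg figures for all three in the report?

That report could blame trisulfide while overlooking methanethiol. Even with carbon coatings, steel-cored probes can fail to recover the thiol and may boost polysulfide peaks.

Rerun the milks with a thin-film SPME device and one glass-jacketed PDMS stir bar, which combine area with capacity. Suspend both over unstirred milk in a sealed vial at 40 °C for about 150 minutes, and desorb them in a single tube.

Outcomes differ across labs, so first add roughly 10 µg/kg of methanethiol alone to milk. Proceed if you detect it and the polysulfides stay level.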